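A treatment that disables two contributors makes their combined effect look like the work of one.

The chaperone BRICHOS stops amyloid clusters forming on existing fibrils. It also neutralises finished clusters that arose from free protein, so counting everything it suppresses as fibril-derived assigns those clusters the wrong origin.

Isradipine, an L-type calcium channel blocker, abolishes visible calcium waves in the kidney's urine-collecting funnel. This possibly exaggerates the L-type role, since it inhibits T-type channels too. Both tools reach beyond their labels.

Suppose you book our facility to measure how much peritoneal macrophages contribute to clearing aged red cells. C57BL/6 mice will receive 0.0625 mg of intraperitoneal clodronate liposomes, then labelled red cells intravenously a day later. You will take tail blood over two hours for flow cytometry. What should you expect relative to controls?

This design equates one treatment's effect with one population's work, so any other casualty inflates the estimate. Cavity macrophages correspond to the fibril route or L-type channels. The unintended target is the liver's Kupffer cells, major consumers of aged red cells. Expect slower clearance even if cavity cells contribute nothing.

Although this dose removes cavity macrophages without overt neutrophilia, it isn't local. Most Kupffer cells disappear within 24 hours, and the omentum appears partly depleted. Waiting brings TIM4-negative replacements that disguise the loss.

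Please bring us lavage, liver and omentum at 24 hours. Gate Kupffer cells as F4/80-high and CD11b-intermediate, reporting totals and TIM4-positive fractions. Without rescue by purified cavity macrophages, attribute slower clearance to depletion across several tissues.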